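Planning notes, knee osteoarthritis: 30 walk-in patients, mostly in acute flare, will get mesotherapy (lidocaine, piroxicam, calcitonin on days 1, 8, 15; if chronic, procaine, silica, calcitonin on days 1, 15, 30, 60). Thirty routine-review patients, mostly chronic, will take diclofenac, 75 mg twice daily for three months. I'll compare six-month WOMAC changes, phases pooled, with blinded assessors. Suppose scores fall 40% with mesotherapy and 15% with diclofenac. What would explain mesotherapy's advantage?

WOMAC measures pain, stiffness and function, all of which worsen during a flare and recover as it settles, usually over days to weeks. Patients enrolled in flare therefore start near their worst and tend to improve whatever they receive. Routine-review patients start near their usual level and have much less room to rebound.

Could that produce a gap this large? It could, because phase largely coincides with treatment here. As an illustration, someone who usually scores 40 and enrols at 60 improves by 33% simply by returning to normal. Blinding the assessors does nothing to remove that.

The apparent advantage could therefore come entirely from flare resolution and regression to the mean, and I cannot credit it to mesotherapy. Comparing within phases afterwards would leave too few patients on one side of each comparison, still drawn from different clinics.

I will instead randomize patients from both sources, stratified by phase, and compare six-month WOMAC adjusted for baseline, reporting each phase separately because the mesotherapy regimens differ.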